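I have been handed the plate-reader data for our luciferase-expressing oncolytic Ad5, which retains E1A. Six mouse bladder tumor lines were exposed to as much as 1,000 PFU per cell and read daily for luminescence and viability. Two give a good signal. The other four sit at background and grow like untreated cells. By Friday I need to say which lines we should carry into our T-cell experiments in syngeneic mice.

What does background luminescence tell me? Only that I cannot detect luciferase. In mouse cells, infection can stall after early gene expression, so those four lines might take up virus and still form tumors that respond to treatment. I need E1A data before I cut any.

I will infect all six at 0, 10, 100 and 1,000 PFU per cell beside human A549 cells, then blot for E1A at 24 and 48 hours. An immediately washed sample will reveal carryover. Faint bands go to RT-qPCR with a no-reverse-transcriptase control.

Any line making new E1A stays. I will drop one only if it is negative at the top dose while A549 works.

Dark cells may also raise surface MHC I and CD80, so I will stain live cells at about 100 PFU per cell and compare them with mock. The evidence for this pattern is limited to one line and backbone, which means our own tumors need testing in immunocompetent mice. For Friday, all six remain candidates pending the blots.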